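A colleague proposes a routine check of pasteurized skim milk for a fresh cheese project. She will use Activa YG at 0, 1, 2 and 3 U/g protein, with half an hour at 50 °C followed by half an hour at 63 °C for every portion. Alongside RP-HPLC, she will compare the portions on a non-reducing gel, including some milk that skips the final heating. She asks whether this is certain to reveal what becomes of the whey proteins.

The plan will show whether whey monomers are visibly depleted, and it is the right design for that question. With this milk and treatment, the major whey bands become fainter as the dose rises, although the corresponding HPLC peaks can get bigger. Her identically heated zero-dose portion lets her assign the loss to the enzyme preparation. The portion that skips inactivation checks the contribution of that heating, which is negligible. She should use a 4–20% gradient SDS gel with milk protein standards to identify the bands.

The plan will not settle how much is lost or by what mechanism. Visual comparison is qualitative, so she could try calibrated densitometry if a number becomes necessary. Enzymatic cross-linking remains unproven as the cause of the fading. Before claiming it, she would need a matched dose of previously inactivated enzyme examined by both techniques, plus a reducing gel to check for disulfide aggregates.

I recommend proceeding as proposed. Where strong peaks accompany weak bands, she should follow the bands and report monomer loss caused by the preparation.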